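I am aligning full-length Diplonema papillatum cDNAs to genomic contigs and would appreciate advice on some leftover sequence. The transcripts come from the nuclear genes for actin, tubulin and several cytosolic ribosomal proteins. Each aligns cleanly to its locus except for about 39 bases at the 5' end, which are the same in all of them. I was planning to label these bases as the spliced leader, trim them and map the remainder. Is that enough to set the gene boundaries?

The same 5' sequence appears on unrelated nuclear transcripts, which is the signature of a spliced leader. Your plan is appropriate. The leader is transcribed elsewhere and added by trans-splicing, so it is not expected to match beside each gene.

Unaligned sequence needs different handling in this organism's mitochondria. There, closely packed A-to-I and C-to-U edits can conceal the end of a gene module, and one extends the adjacent alignments with those changes permitted before proposing another piece. Your transcripts do not pass through that mitochondrial processing, so that test has no role here.

Compare the shared sequence with the known leader, then remove it with an adapter trimmer, allowing for copies shortened at the 5' end. Keep a record of which reads carried it. Map the trimmed reads with a splice-aware aligner and annotate the leader acceptor site where each alignment begins, normally just after a genomic AG. This marks the start of the gene-encoded part of the mature message. Transcription itself begins further upstream, so label the boundary as a trans-splice site.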